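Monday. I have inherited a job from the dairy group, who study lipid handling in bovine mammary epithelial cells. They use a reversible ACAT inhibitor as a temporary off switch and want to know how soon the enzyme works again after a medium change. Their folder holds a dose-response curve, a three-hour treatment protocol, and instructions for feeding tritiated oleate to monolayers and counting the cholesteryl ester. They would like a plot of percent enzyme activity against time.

What would feeding oleate actually tell me? The signal depends on free enzyme and on its cholesterol supply. Three hours of blockade should leave unused cholesterol around ACAT, ready to be esterified in a burst when the drug goes. I could read more than 100% with some enzyme still inhibited. Could I divide by total cholesterol? No, a local rise can be invisible in the total.

This happens in rodent and human cells. I have no evidence for cattle, but I cannot assume they are exempt. I need the enzyme out of its membrane and in a constant surplus of cholesterol.

I'll set up six-well plates in triplicate and wash inhibitor and vehicle wells the same way, sampling before the change and at 15, 30, 60, 90 and 120 minutes. Each well gets 75 µL lysis buffer (50 mM Tris, 1 mM EDTA, 1 M KCl, 2.5% CHAPS, protease inhibitors), with a little lysate kept for protein.

Then comes the part that counts. I'll vortex 10 µL into 100 µL micelles of 11.1 mM phosphatidylcholine, 9.3 mM taurocholate and 1.8 mM cholesterol. After five minutes on ice, I'll add about 10 nmol radiolabeled oleoyl-CoA bound to albumin and shake for precisely ten minutes at 37°C.

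I'll quench and extract in 2:1 chloroform:methanol with 50 µg cholesteryl oleate, develop the TLC in petroleum ether:diethyl ether:acetic acid (90:10:1), and count that ester's band. Activity is (sample dpm − blank dpm) ÷ (dpm per pmol × minutes × mg protein assayed), plotted as percent of same-time vehicle.

Might dilution erase the inhibition? It doesn't for K-604, but I must see dose dependence in unwashed samples with this compound. I also need linearity in time and protein. Any overshoot sends me back to cholesterol saturation and enzyme abundance. A parallel oleate plate will show whether bovine cells have the burst.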